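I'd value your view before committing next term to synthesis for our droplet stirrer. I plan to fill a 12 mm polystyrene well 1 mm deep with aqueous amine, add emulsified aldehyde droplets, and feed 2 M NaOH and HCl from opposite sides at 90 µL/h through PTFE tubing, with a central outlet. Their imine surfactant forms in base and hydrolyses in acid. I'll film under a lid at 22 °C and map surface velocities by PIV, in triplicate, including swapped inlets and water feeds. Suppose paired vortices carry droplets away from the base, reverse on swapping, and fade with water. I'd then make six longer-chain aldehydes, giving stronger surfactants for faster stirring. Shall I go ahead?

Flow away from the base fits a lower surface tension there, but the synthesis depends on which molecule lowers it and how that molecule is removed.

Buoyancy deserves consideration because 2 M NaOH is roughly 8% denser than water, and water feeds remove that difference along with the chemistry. Could it be fast enough to matter? The acid is about 3% denser than water, leaving roughly 50 kg/m³ between the feeds. The shallow-layer estimate Δρgh³/(48μL), for 1 mm depth and 12 mm width, approaches 1 mm/s before dilution. Pumping gives only about 2 µm/s, so even heavily diluted feeds could dominate it.

A single overturning cell would draw the surface towards the base, but this round well has a central outlet and two feeds that both sink. That simple picture is too unreliable to exclude buoyancy by direction. Flow driven by the feeds, whether through density, heat or salt gradients, would also reverse on swapping and fade with water. Every proposed observation could therefore occur without any surfactant, in which case longer chains would be tuning something that does not drive the stirring.

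The synthesis should wait. Keep both 2 M feeds at 90 µL/h and the depth at 1 mm, and omit the amine and the aldehyde in turn, using the same inert tracers throughout. Compare PIV patterns and speeds with the complete mixture, and make the series only if circulation is clearly faster with both precursors present.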